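A preparation can pass an easy test while failing a harder requirement.

Stably restoring the protein Mff to cells lacking it can restore mitochondrial division without restoring antiviral signalling, probably because excess phosphorylation favours the first job. The rescue therefore looks more complete than it is.

Likewise, cells with faulty mitochondrial ribosomes can keep normal amounts of one respiratory enzyme subunit while the enzyme's activity falls. A blot for that subunit looks healthy. In both cases, presence gets mistaken for performance.

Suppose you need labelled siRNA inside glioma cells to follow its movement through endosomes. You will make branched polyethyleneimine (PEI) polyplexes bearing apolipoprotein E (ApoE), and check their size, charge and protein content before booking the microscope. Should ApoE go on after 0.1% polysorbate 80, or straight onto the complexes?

These checks establish only that coated particles exist, so they can overstate delivery. Normal size corresponds to restored division, and bound ApoE to the surviving subunit. They would steer you towards the precoat and leave you almost nothing to image: polysorbate increases binding but can eliminate polyplex uptake, for reasons still unproven. Coat directly.

1. Combine PEI and siRNA at a nitrogen-to-phosphate ratio of 7 in 10 mM HEPES, pH 7.2, and wait 30 minutes.
2. Incubate with 12.5 µg/mL ApoE for one hour at room temperature.
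3. Compare uptake with uncoated complexes, quenching surface fluorescence with trypan blue. Expect a slight gain, and try a hydrophobic polymer for a larger one.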